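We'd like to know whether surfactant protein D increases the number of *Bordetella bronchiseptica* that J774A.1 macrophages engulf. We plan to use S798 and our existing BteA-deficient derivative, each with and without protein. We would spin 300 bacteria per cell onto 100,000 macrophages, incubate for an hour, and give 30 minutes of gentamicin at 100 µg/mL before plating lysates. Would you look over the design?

The biggest change I'd make is to choose the antibiotic dose by testing it. Your concentration is normally used for an hour or longer. For a 30-minute exposure, anecdotal evidence puts complete killing of S798 at roughly ten times as much, for reasons that aren't known.

You have little room for background. An hour's infection without spinning returns about 0.01% of the wild-type input, and about twice that without BteA. From ten million bacteria, that means around 1,000 and 2,000 colonies. Even a tiny surviving fraction outside the cells could hide a surfactant effect or pass for one.

Begin by fixing the inoculum. Drop the spin and come down to about 100 bacteria per cell, which is ten million per well. The wild type is cytotoxic, and gentamicin enters damaged macrophages and kills the bacteria within. These gentler conditions appear to keep the cells intact, although that hasn't been rigorously shown.

Next, set up that full inoculum in assay medium alone for all four combinations of strain and protein. Give each 0, 0.1, 0.3 and 1 mg/mL gentamicin for 30 minutes. Wash, then plate the entire treated pellet to put your detection limit far below your smallest expected count.

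The drug-free samples must grow. Among the others, take the lowest concentration that gives no colonies in any combination, even if that turns out to be your original 100 µg/mL. If every concentration leaves survivors, extend the exposure and repeat. Blank plates establish that free bacteria die, but leave open whether some survive attached to cells. Nor is it settled that the top dose leaves all internal bacteria unharmed.

Finally, run a small infection with the selected treatment and sample the medium for lactate dehydrogenase before lysing. If all four groups read close to uninfected wells, go ahead with the surfactant comparison. If any reads high, lower the multiplicity for all groups and recheck first.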